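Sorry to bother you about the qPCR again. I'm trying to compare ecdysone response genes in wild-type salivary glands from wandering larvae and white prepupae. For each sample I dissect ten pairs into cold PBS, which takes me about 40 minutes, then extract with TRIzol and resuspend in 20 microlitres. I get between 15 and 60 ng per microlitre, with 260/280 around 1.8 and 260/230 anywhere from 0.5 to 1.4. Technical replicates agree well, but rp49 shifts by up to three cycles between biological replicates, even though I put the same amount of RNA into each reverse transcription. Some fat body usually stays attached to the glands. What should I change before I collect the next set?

I'd clean up the RNA first. Your 260/230 values suggest phenol or guanidine carryover, which can inflate low NanoDrop readings and inhibit reverse transcription, so your inputs probably aren't equal. Precipitate with glycogen, wash twice with 75% ethanol, treat with DNase and quantify by Qubit. A column micro kit is a good alternative.

Move each pair into TRIzol as you dissect it, to limit degradation, and trim off the fat body, which also responds to ecdysone. Stage wandering larvae by gut clearance on bromophenol blue food.

Before collecting, re-measure your existing RNA by Qubit. If the discrepancies match the rp49 shifts, you have your answer. Otherwise, reverse transcribe a dilution series to test for inhibition, and check RNA integrity. Add a second reference gene, confirming that both are stable across stages.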